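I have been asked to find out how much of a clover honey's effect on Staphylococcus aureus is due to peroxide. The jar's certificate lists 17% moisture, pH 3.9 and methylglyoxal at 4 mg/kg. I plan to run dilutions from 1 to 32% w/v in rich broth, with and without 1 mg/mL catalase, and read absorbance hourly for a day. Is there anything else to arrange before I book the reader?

I should think about whether the catalase difference can be read as peroxide. At this dose, catalase usually shortens the growth delay from reagent methylglyoxal (MGO) in broth. That is not established within honey itself, but for an MGO-rich manuka it would be reason enough to run matched MGO with and without catalase and call the apparent peroxide contribution an upper estimate.

This certificate says 4 mg/kg, though. Even my strongest dilution, 32%, will contain only about 1.3 mg/L MGO. That leaves no meaningful MGO inhibition for catalase to relieve, so an MGO series would add work without changing my interpretation.

The ordinary comparison will do. I will inoculate replicate wells at 1,000 CFU/mL, keep the untreated, sugar-only and catalase-only controls, and read at 595 nm. At dilutions that slow the onset of growth without stopping it, I will compare times to 10% of maximal absorbance. I will report the hours that catalase removes as the peroxide contribution, with their replicate scatter, and book the reader for the plate as planned.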